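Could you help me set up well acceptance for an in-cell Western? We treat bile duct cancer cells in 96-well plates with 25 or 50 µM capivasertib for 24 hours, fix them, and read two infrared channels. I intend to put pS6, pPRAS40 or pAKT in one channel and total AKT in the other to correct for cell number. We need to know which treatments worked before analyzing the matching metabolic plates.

Use a whole-cell protein stain in your reference channel. Prolonged ATP-competitive inhibition can lower AKT per cell, so your planned correction could mimic cell loss and hide reduced phosphorylation.

Express each signal per unit of stain, relative to vehicle, and measure total AKT in separate wells. Accept treatments with comparable staining and decreased pS6 and pPRAS40. A decline in AKT is permitted but unnecessary for passing.

Beforehand, run about three independent pilot plates covering both doses to fix cutoffs and the pAKT direction. An increase is usual, though this drug class sometimes lowers it.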